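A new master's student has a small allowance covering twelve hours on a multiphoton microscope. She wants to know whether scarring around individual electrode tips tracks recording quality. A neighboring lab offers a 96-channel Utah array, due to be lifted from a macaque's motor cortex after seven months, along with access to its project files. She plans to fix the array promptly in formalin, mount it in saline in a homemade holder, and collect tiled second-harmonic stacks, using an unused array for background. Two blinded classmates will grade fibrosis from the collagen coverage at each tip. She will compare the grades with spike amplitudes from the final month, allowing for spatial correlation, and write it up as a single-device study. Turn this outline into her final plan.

Scarring around an implant is ordinarily judged in sections of brain, where the tissue has been fixed in place. Here the array is pulled out first, so the specimen is whatever comes away with it. Smooth, tapered shanks may slide out of their sheaths, leaving a heavily scarred tip looking clean, while another tip picks up meningeal collagen during withdrawal. The grades therefore risk recording where the tissue tore. How much this will happen is uncertain, but prompt fixation and blinding cannot recover what stayed in the cortex.

The signal narrows the meaning further. Second-harmonic imaging suits scars rich in fibrillar collagen, whereas the reaction around a cortical tip is largely glial and would be essentially invisible. Collagen is more likely near the base, beside the meninges. All twelve hours could thus go into imaging nearly bare tips, and the absent correlation could be mistaken for evidence that scarring does not matter.

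Other concerns are less serious. The unused array should expose optical background from the metal and silicon, the analysis already allows for similarity between neighboring electrodes, and final-month amplitudes are a reasonable match in time. One device is also acceptable for a report that claims no more.

The final plan should make the study conditional on a first hour spent viewing tips across the center and edges of the fixed array, alongside the unused one. If collagen is above background and varies between tips, the tiling, grading and comparison proceed as outlined. If the tips are bare, she should stop and save the remaining eleven hours. The stated question should also change to whether collagen retained on an explanted array is associated with spike amplitude, with a bare tip meaning only that none was recovered there.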